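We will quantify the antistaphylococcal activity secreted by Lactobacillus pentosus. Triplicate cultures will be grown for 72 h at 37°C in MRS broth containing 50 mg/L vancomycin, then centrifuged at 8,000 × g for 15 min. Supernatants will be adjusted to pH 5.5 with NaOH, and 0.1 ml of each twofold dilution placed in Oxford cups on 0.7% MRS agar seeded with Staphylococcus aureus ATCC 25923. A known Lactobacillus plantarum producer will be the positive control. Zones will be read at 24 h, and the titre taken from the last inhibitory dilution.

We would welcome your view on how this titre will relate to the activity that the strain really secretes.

Let's draw what goes into the cup: secreted products, fermentation acids and whatever remains of the medium, including vancomycin. L. pentosus tolerates vancomycin because its wall precursors end in D-Ala-D-lactate, which binds the drug poorly. It does not need to destroy it, and neither centrifugation nor pH adjustment removes it.

Now we can size that up. At 50 mg/L, each undiluted cup receives up to 5 µg, comparable to a susceptibility disc, and ATCC 25923 is inhibited by roughly 1 mg/L. Even if half decays over 72 hours, we remain about 25 times above that. Allowing for diffusion, we might see zones out to roughly 1:4 to 1:16 with nothing secreted at all.

Would our control reveal this? L. plantarum should give zones either way. If it is grown with vancomycin, the background still won't cancel, because an endpoint largely reflects whichever inhibitor survives dilution longest.

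We also carry over lactate, but at pH 5.5 only about 2% is undissociated, so it should matter mainly in the strongest samples.

So our titre will probably overstate the secreted activity and could be entirely due to vancomycin. Only activity persisting well beyond the drug's endpoint would be measured fairly. We should grow both strains without vancomycin, using washed inocula, and compare them with sterile MRS matched for lactate and pH. For existing supernatants, uninoculated vancomycin broth incubated for 72 hours will show the approximate background, and loss of activity after protease treatment would support a bacteriocin.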